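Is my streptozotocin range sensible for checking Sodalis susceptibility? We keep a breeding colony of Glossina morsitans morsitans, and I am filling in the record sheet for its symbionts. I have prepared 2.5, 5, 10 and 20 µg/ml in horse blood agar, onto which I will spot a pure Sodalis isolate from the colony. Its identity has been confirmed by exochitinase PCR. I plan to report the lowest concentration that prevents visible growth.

Yes, that is a reasonable starting series, and your endpoint is the usual one. Those concentrations cause trouble when breeding females ingest them in blood meals. Their ovaries atrophy and they stop depositing after the first cycle, even though Wigglesworthia density holds steady. Your drug is in agar and reaches only cultured bacteria, so fly fertility places no limit on your range.

Use freshly prepared plates, since streptozotocin is unstable in solution. Spot the same standardised inoculum onto replicate plates at each concentration and onto drug-free plates. Include an uninoculated plate to check sterility. Incubate everything together under microaerophilic conditions at your normal culture temperature, and read the series once the drug-free spots have grown clearly.

Report the lowest concentration without visible growth, along with the medium, inoculum and incubation time. If even 2.5 µg/ml prevents growth, extend the twofold series downward, and if every plate grows, extend it upward. Repeat with an independent culture, then enter the value as the isolate's susceptibility on that medium.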